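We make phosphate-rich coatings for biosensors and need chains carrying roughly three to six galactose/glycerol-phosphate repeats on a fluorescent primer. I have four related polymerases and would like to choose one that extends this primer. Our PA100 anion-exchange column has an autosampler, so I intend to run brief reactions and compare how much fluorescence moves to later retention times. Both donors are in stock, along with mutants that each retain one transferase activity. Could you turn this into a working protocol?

The chains you want are the ones that column is likely to miss. Galactose pulls a short primer toward earlier elution, while glycerol-phosphate pushes it later. A product with five or more extra repeats can therefore sit almost on top of the primer, and flattening the gradient may not help. Your comparison would favor enzymes that overshoot. Use gel electrophoresis to choose instead.

1. Build reference chains first. Alternate your two mutants with their respective donors, removing each enzyme by filtration before the next transfer.
2. Check that these references separate from primer on a 25% polyacrylamide gel. Resolution of individual repeats is not assured. Inject them on the column too, since the cancellation is known from only one polymer family and two tags.
3. Set up 25–50 nM polymerase, 50–250 µM primer and 5 mM of each donor. Use a wild-type time course to adjust conditions. Avoid adding much more enzyme, which can make chains that lack your primer.
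4. Alongside a known active wild type, run controls without enzyme, without primer and with each donor alone.
5. Combine quenched samples with equal volumes of 2 M sucrose. Load them with references and untouched primer on every gel.
6. Scan for fluorescence, then stain with Alcian blue and silver. The stain is the proven readout but may overlook tiny chains. The scan should help find them and distinguish untagged polymer.
7. Select an enzyme giving a primer-dependent ladder or smear near your target references and distinct from primer and single-transfer bands. Judge size from those references, because both tag and charge influence migration.

For an ambiguous enzyme, return to HPLC with only the donor required by the primer's end. Expect galactose to give an earlier peak and glycerol-phosphate a later one. That establishes a single transfer. To test polymerization, incubate overnight with both donors in hundredfold excess and look for late material.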